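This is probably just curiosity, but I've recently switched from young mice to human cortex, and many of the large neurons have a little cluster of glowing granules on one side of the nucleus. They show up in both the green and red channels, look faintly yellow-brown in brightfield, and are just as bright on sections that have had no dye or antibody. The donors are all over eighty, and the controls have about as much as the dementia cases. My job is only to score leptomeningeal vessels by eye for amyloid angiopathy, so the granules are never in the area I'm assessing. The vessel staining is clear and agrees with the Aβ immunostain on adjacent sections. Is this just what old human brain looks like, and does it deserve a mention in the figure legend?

Yes, that's normal for old human brain. You're describing lipofuscin, the pigment that builds up in the lysosomes of long-lived cells. Yellow-brown granules beside the nucleus that fluoresce in several channels without staining are the classic picture, and plenty is expected in donors over eighty, with or without dementia. Young mice simply haven't had time to accumulate much.

It doesn't affect your vessel scoring, so there's no need to quench it or change your protocol. It only deserves a mention if it's visible in the panel, where a reader might mistake it for intraneuronal amyloid. In that case, you could write: "Granular signal in cortical neurons is lipofuscin autofluorescence, also present in unstained sections."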